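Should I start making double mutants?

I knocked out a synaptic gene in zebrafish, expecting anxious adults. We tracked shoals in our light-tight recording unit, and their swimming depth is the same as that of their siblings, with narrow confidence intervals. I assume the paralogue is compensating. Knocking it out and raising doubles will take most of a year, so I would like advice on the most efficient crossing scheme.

First check that the single mutant really lacks a phenotype. Your unit provides cover, which can erase even severe bottom-dwelling. Normal siblings and narrow intervals cannot exclude this, as wild types may barely respond to cover.

Put the same tank, at the same water depth, uncovered on a table in the middle of the room. Compare that with a black enclosure lit from above, matching brightness as well as you can. In each, film fresh shoals of ten of both genotypes for ten minutes, after five minutes of settling. Score all three vertical thirds, because other mutants rise to the surface only when enclosed.

Take mutant minus sibling means in each setting, counting each shoal once, then subtract the enclosed difference from the exposed one to test context dependence.

This masking is documented for just one gene family, so yours may be unaffected. Still, checking costs far less than a year of breeding. If both intervals exclude an effect you would care about, plan the doubles. If a phenotype emerges, confirm it with another allele first.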